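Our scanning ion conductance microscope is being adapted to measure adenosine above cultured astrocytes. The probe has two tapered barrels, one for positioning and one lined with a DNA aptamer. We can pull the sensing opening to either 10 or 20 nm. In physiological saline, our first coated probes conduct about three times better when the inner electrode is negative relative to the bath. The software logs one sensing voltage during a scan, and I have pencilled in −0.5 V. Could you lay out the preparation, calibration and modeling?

The most important change is to log near +0.5 V, on the low-current branch. Binding alters the coating's thickness. A contracting coat concentrates its charge, increasing the current magnitude at negative bias and decreasing it at positive bias. It is also believed to hinder ions, decreasing both. The contributions nearly offset each other at −0.5 V but reinforce each other at +0.5 V. The same holds, with signs reversed, for an expanding coat.

1. Pull the 10 nm opening. Its radius is close to the roughly 5 nm coating thickness, whereas a 20 nm opening can lose the response entirely.

2. Sweep each coated barrel through both polarities and calculate r = log10(|I(+V)|/|I(−V)|). A value around −0.5 is consistent with successful coating.

3. Determine how the tethered aptamer moves, using molecular dynamics or a quartz crystal microbalance. A frequency increase suggests contraction with water loss. Expect a height change of about 1 nm, and do not infer its direction from the target's charge.

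4. Collect whole sweeps in blank saline and at each adenosine concentration. Calibrate I/Iblank − 1 at +0.5 V. Contraction makes this negative, and expansion makes it positive.

5. Include very dilute standards and establish the usable range by measurement. Saturation can come well before the solution dissociation constant, and an equilibrium isotherm may not fit.

6. Model the coating as a charged layer that ions can enter. As thickness goes from h0 to h, set charge density to ρ0·h0/h and diffusivity inside it to D0·h/h0. Omitting the diffusivity change underestimates the signal, although that scaling is assumed and the model is only qualitative.

7. Verify that r falls for contraction or rises for expansion, that the negative branch changes little, and that a scrambled-sequence probe is unresponsive.

This guidance rests on two aptamers in one pipette design. Compare both polarities in your double-barreled probe, in your imaging saline, before fixing the scan voltage.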